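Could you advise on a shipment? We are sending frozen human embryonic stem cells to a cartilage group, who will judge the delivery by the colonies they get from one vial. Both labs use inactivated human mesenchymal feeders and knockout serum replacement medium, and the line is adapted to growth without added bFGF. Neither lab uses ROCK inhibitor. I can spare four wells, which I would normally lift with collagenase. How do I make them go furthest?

A colony count reflects how many units were frozen and what fraction grew. Single cells survive poorly but greatly outnumber collagenase clumps, and on your feeders they can yield more colonies. Dissociate with Accutase at 37°C, strain, and freeze one well per vial by your DMSO procedure. Tell the recipients to thaw onto fresh mesenchymal feeders without bFGF, which suppresses recovery in this system. Evidence is limited, so first freeze one well each way and compare undifferentiated colonies per harvested well around day 12. Have karyotype and pluripotency markers checked afterward.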